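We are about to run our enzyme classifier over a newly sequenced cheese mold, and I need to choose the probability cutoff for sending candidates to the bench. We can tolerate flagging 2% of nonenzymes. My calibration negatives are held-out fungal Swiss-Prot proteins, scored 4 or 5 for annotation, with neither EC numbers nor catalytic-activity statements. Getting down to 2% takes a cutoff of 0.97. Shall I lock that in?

Your negatives were selected by what their records omit, so some of the highest scorers may be enzymes, and those would be setting your cutoff. Even rich entries can record catalysis elsewhere.

The rate you see is (1 − c)f + cs, where c is the enzyme share of the negatives, s is the share of those flagged, and f is the true false-positive rate. If c were 5% and s were 40%, correct calls alone would use your whole allowance. Raising the cutoff to suppress them would discard good candidates.

Set the scores aside and review every negative's current name, family, EC, reaction, Gene Ontology terms, qualifiers and cautions. After screening for inhibitors, pseudoenzymes and noncatalytic subunits, sort the entries into explicitly annotated enzymes, likely enzymes by name or family, nonenzymes with a recognized role and no catalytic evidence, and uncertain cases. Compare counts, mean scores and flagged fractions across these groups.

Now find the 2% cutoff twice, once on supported nonenzymes and once with the uncertain cases added. The first may be optimistic because those proteins may be easy to reject. If your limit is firm, take the stricter cutoff.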